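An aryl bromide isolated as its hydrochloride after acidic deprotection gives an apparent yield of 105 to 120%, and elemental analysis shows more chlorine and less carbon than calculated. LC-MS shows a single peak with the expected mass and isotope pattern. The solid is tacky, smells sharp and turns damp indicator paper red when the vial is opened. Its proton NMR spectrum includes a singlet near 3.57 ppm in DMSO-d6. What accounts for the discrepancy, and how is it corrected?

The solid almost certainly retains excess hydrogen chloride and dioxane, presumably from deprotection with HCl in dioxane. The singlet at 3.57 ppm matches dioxane, while the acidic vapour and high chlorine indicate loosely held HCl. Absorbed water probably adds to the weight and tackiness. None of these would normally register by LC-MS, and the correct mass and isotope pattern show that the aryl bromide is intact.

To correct it:

1. Dissolve or suspend the solid in a little methanol or isopropanol and evaporate, repeating two or three times to carry off HCl and dioxane. Use acetonitrile if the compound contains a carboxylic acid or another group that reacts with acidic alcohols.

2. Stir it with 10 to 20 mL per gram of dry ether or MTBE until it becomes a free powder. Filter and wash, preferably under nitrogen, since the salt may be hygroscopic.

3. Dry to constant weight under vacuum at about 40 °C, with a potassium hydroxide trap to absorb the acid and protect the pump.

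4. Repeat the NMR and elemental analysis. The dioxane singlet represents eight protons, so its integral gives the molar ratio directly. Karl Fischer titration measures water, and silver nitrate titration measures chloride without interference from the aryl bromine.

Dioxane that survives drying suggests a solvate, which is best broken by recrystallising from isopropanol or from ethanol and ether. If chloride settles near two equivalents and the molecule has a second basic site, the product is a dihydrochloride, and the yield should be recalculated on that formula. Should the salt remain a gum, liberate the free base with aqueous bicarbonate or carbonate, extract it, and either use it directly or remake the salt with a measured amount of HCl.

For a next step that uses excess base, complete drying is often unnecessary. Assay the solid by quantitative NMR, charge it on that basis, and allow extra base for the retained acid.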